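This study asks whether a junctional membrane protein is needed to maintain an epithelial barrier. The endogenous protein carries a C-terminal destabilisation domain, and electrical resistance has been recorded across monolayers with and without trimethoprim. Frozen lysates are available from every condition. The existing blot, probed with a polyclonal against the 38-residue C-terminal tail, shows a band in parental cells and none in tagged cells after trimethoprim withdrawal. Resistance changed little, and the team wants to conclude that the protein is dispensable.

An absent band measures protein loss only if the antibody can recognise the form of the protein in that sample. A serum against a short tail may fail completely once a tag extends it, even under denaturing conditions, possibly because binding requires the free carboxyl end. Evidence on how often this occurs is lacking. A destabilisation domain can also fail to regulate its partner, so these monolayers might contain a full complement of protein. The resistance analysis will therefore depend on the following verification.

Stage 1. We will run parental lysate and tagged lysates, with and without trimethoprim, on replicate blots. One will receive the tail serum and another an antibody against a region remote from the tag. We prefer this to an anti-tag antibody, which cannot exclude untagged protein.

Stage 2. We will require a band at the combined apparent mass of protein and tag in trimethoprim-treated cells. Either antibody qualifies for quantification if it shows this band. A tail serum that fails will serve only to check for residual native protein. If both fail, expression will be recorded as unconfirmed and the analysis will stop.

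Stage 3. Serial dilutions of trimethoprim-treated tagged lysate will set the linear range and detection limit, since parental lysate cannot demonstrate sensitivity to the fusion. For each culture, depletion will equal 1 − (withdrawn signal / maintained signal), after normalisation to total protein.

Stage 4. Smaller bands will be compared between lines. Shifted fragments will be taken to retain the tagged end. Persistent unshifted fragments will be examined as possible functional domains separated from the degron.

Stage 5. If the verified fusion band falls, we will compare resistance between conditions across independent cultures, reporting the difference and its confidence interval beside the fraction of protein remaining. Any conclusion will apply only to that degree of depletion. If the band does not fall, we will report that the degron failed and that the protein's role in the barrier remains untested.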